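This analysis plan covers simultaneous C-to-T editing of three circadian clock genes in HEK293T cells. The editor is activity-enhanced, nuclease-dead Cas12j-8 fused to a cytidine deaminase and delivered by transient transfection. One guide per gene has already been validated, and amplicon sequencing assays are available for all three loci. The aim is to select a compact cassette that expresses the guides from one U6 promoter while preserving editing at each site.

The primary candidate will contain only alternating repeats and spacers before the terminator. Although RuvC inactivation blocks array processing in vitro, cellular editing from such arrays can approximate single-guide levels, apparently without a 3′ ribozyme. Because supporting evidence is limited, replicate transfections will compare the candidate with individual guides and their mixture at fixed editor and total guide DNA. We will report array-to-control ratios at each target base and retain the candidate if it matches the mixture within replicate variation. Processing elements will be considered only for an array-specific deficit.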